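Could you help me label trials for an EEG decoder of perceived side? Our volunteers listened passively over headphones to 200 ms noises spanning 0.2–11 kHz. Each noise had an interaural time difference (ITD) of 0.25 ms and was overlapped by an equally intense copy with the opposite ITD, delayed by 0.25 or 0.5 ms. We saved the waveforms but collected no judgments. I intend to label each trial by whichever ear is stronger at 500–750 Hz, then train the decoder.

Fix the labels before training, because your rule would reverse them at 0.5 ms.

For delay D and ITD magnitude T, plot the lead-side ear's gain, 2|cos(πf(D+T))|, and the other ear's, 2|cos(πf(D−T))|, at every stimulus frequency f.

At 0.25 ms, D equals T and the lag-side ear is never weaker. Label those trials as lagging.

At 0.5 ms, your band favors the lag by roughly 8 dB or more, but the stronger ear alternates across the spectrum, apparently leaving little net pull. Label those trials as leading. Although long-term phase is neutral, the overlap itself favors the lead. Within each cochlear band, momentary ITDs tend to point toward the lead while the envelope rises, and listeners plausibly emphasize those moments.

These labels predict majority responses, so confirm them in a short session of left-right judgments. Balance the leading side within each delay, and evaluate the decoder separately at both delays to check that it follows the perceptual reversal.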